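A calcium imager would naturally regard saline as a neutral place to keep cells. Yet within minutes of losing serum, immortalized APOE3 astrocytes increase their ATP responses to match those of APOE4 cells, probably because lipoproteins are gone. A real difference vanishes until serum returns.

More generally, an ordinary transfer can change living cells before observation begins.

**Exercise**

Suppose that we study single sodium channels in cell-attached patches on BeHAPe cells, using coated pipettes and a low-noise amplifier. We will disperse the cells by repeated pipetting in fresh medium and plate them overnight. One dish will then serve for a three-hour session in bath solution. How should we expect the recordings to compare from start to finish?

**Solution**

These cells also leave familiar surroundings and may react before being measured. The medium change and bath correspond to the saline wash, with mechanical force added. Cell-attached recording needs tight seals, so suspect difficulty from the outset, worsening with time and easily blamed on the pipettes. Serum is not the answer here, since complete fresh medium is itself a trigger.

In whole-cell work, fresh medium and shear make BeHAPe cells bleb and become hard to seal. Collect and filter conditioned medium after a week at confluence. Lift with Versene a day before recording, disperse through 10 µm mesh with sparing pipetting, and plate several dishes in conditioned medium. Check the transfer to cell-attached work by logging blebs and seal resistance, and replace each dish after about 30 minutes in bath.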